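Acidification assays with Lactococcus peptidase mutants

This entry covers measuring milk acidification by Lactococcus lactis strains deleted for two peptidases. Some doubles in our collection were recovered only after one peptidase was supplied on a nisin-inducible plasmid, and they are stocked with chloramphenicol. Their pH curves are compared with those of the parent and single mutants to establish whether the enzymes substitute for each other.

1. Try curing before relying on nisin withdrawal. Difficult construction does not prove lethality, and leaky expression can mask defects.
2. Freeze a stock, passage without nisin or chloramphenicol, and confirm the earliest drug-sensitive colonies by PCR. Precedent is limited, so test every double.
3. Sequence the parent, plasmid carrier and cured clones, since all clones inherit construction mutations.
4. Restore any additionally mutated gene, and separately disrupt it in the parent, to check its contribution.
5. Assay growth and acidification without additives, which can distort both.
6. If no healthy, unsuppressed clone emerges, deplete and measure residual peptidase.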